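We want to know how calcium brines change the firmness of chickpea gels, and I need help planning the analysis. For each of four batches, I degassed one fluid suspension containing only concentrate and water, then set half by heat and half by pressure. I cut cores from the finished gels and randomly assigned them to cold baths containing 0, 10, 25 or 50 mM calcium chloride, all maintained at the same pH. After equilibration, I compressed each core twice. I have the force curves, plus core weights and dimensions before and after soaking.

Compare each brined group directly with the calcium-free bath group from the same batch and setting process. That difference in hardness answers your question while accounting for batch variation and soaking itself.

Such comparisons need more care when calcium or acid is mixed in before setting. The suspension can then form a weak gel that holds air, which heat coarsens into voids and pressure shrinks. Your calcium arrived after the gels had been degassed, set and randomized. It could not have changed how much air they held during setting, so the standard analysis is appropriate.

1. Check that all curves used the same compression speed, percentage strain and sample temperature. Exclude runs only for recorded faults, such as a core tipping over.
2. Take hardness as the peak force of the first compression. Calculate cohesiveness by dividing the second compression's force area by that of the first.
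3. Check the dimensions after soaking. If diameters differ, also divide peak force by the cross-sectional area measured just before compression, so that size is accounted for.
4. Average the cores within each combination of batch, process and bath. You have four independent replicates, however many cores you tested.
5. Fit a mixed model with calcium level, process and their interaction as fixed effects. Include random effects for batch and for each half-batch, since the halves were set separately. The interaction tests whether the two kinds of gel respond differently.
6. Estimate each brine's difference from its control, with confidence intervals adjusted for multiple comparisons. Inspect the residuals, and consider a log scale if scatter grows with hardness.
7. Plot hardness against bath concentration for each process, showing the individual batches. Report percentage mass change alongside it, because water uptake or loss is part of the response to brining.

You can then report any clear rise or fall as the brine's effect on gel firmness.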